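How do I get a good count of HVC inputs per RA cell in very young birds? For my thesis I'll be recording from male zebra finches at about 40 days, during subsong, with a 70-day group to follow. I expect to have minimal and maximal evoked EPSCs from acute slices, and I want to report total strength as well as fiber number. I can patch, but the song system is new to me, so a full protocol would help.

The usual recipe is to cut straight parasagittal slices and divide the maximal EPSC by the single-fiber EPSC. The catch is that this cut may give smaller maxima than one tilted by 26°, leaving you short on both strength and number. The benefit of tilting has no firm size, so try both at the outset.

**Birds.** Start with a few 40-day males. Leave the older ones out for now, since the maximum more than doubles by plastic song and could swamp a difference between cuts.

**Slicing.** Separate the hemispheres at the midline. One is cut straight, and the other is glued to a 26° ramp with its dorsal side down. Let left and right take turns on the ramp, and alternate which cut comes first. Slice at 300 µm, then look for the section with the largest RA (over 600 µm across) and the most HVC fibers.

**Recording.** Work at −70 mV with 50 µM picrotoxin, plus 4 mM each of calcium and magnesium to keep excitability down. Put the electrodes about 1 mm dorsal to RA and use the pair that evokes the most current, searching the same way for both cuts. Analyze only EPSCs with a smooth rise to peak, the sign of a direct connection.

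**Measuring.** Lower the intensity until 25–75% of trials fail, and use the successes of steady size as your single-fiber EPSC. Then go up until a stimulus more than three times stronger produces no extra current. Get several cells from each slice, because maxima are very variable.

**Counting.** Inputs per cell = that cell's maximal EPSC ÷ the mean single-fiber EPSC at the same age. This assumes linear summation and is a minimum in either plane.

**Choosing.** If the tilt makes no improvement, make sure of its direction before committing to either cut. If it gives consistently larger maxima and about the same single-fiber EPSCs, it is picking up more inputs, so use it for your 40-day and 70-day birds alike.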